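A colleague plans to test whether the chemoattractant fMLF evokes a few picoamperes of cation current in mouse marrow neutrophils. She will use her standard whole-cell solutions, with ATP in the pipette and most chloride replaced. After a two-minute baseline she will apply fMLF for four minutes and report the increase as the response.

That increase could include anion current mislabelled as an fMLF response. Neutrophils develop a "swelling-activated" conductance over the minutes following rupture, even in mildly hypertonic baths. It passes anions as bulky as gluconate, at around a sixth of chloride's permeability.

If she needed dialysis, I would recommend gluconate solutions at normal ionic strength (154 mM) plus 100 µM bath NPPB, a pairing based on practical experience, after she confirmed that NPPB spares her response. Since fMLF acts from outside, she should switch to amphotericin perforated patch, where the anion current remains essentially absent.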